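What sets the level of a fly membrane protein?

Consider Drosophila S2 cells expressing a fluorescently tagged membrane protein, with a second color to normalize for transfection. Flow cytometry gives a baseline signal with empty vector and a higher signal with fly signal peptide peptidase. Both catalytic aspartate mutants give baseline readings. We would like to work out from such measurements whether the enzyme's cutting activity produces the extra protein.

At steady state, abundance equals the synthesis rate divided by the degradation rate constant. A protease could slow degradation by cutting some other factor or by binding and shielding the target. As a simple additive model, write

T = V + cC + bB,

where V is the vector baseline, C and B are the gains from cleavage and binding, and c and b are the fractions of each function that a construct retains.

Wild type gives V + C + B. An aspartate substitution sets c to zero, and the usual reading assumes that b stays at one. But if the aspartates also support binding, b falls toward zero too. Then T equals V whichever mechanism operates. Substituting the other aspartate supplies the same equation again.

We therefore need c = 0 with b = 1. Subtracting the baseline and scaling to wild type would then give

R = (mutant − vector)/(wild type − vector) = B/(C + B).

The procedure follows from these conditions.

1. Leave the aspartates alone and vary the PAL motif, selecting an inactive variant with normal expression and localization.

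2. Run it beside vector, wild type, both aspartate mutants and an active variant altered near an aspartate. Establish c for each using a known substrate.

3. Assess b by co-immunoprecipitation, allowing for target recovery, with a related protease from the same compartment as a specificity control.

4. Estimate R and its uncertainty from independent replicates.

5. Read the inactive variants together. Any R near one makes cleavage unnecessary. Retention by the PAL variant, with binding lost in the aspartate variants, favors protection at the active site. R near zero throughout favors proteolysis if binding persists, and decides nothing otherwise.

6. Check mRNA and ideally decay rates, since we assumed constant synthesis, then examine endogenous proteins.

Experimental support comes from a single protein pair, without a structure. For the fly enzyme, b must therefore be measured.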